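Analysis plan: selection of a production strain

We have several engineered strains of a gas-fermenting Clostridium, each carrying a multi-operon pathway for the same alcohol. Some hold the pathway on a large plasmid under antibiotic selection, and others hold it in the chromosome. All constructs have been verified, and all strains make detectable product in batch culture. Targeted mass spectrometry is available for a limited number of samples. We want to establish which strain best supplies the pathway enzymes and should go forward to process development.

The primary comparison will be made at entry into stationary phase. Exponential samples are reproducible, but strains that match then can diverge later, and plasmid expression can fall despite selection. Those late changes may be what separates good producers from poor ones.

1. We will follow optical density, pH and products in a pilot of each strain, using the intended vessel because bottles and fermenters plateau at different densities.
2. We will harvest each strain as its own curve levels off, before density falls. Gas will remain available so that starvation does not set the timing. If funds allow, we will add an early exponential harvest.
3. We will match the pH regime and, where resistance markers permit, antibiotic exposure, since either can distort the comparison.
4. From triplicate cultures, we will take 15–50 mL each, using more for thinner cultures. Samples will be chilled, pelleted at 4,000 × g for 10 minutes at 4 °C and stored at −80 °C. Supernatants will be kept for product analysis.
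5. Each enzyme will be quantified against peptide standards in nanograms per microgram of soluble protein. We will sum by operon as well as by pathway, because a good total can conceal a weak operon. A native carbon-fixation enzyme will provide a benchmark, although it too may vary.
6. With two harvests, we will calculate retention as late abundance divided by early abundance. Values clearly below one will indicate fading expression. A late harvest alone cannot separate fading from consistently weak expression.

Final titers will decide if they conflict with the enzyme ranking. Low expression will prompt tests for plasmid loss and deletions, and any pathway subsequently integrated for production will be compared again.

The evidence for this timing is limited, and the link to titer is correlative, so agreement with our own titers is an essential check.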